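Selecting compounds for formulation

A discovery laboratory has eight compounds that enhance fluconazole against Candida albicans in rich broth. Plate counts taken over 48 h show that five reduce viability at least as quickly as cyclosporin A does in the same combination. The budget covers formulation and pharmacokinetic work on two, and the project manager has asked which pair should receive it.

The choice depends on which combinations keep the population down, and the existing counts cannot establish that. Two partners may look identical at 24 h, although one permits renewed growth by 72 h and the other leaves almost nothing detectable. Cyclosporin A can permit such recovery, making it a reference for early killing only. Base the selection on a three-day assay.

1. Read the minimum inhibitory concentration of fluconazole alone at 24 and 72 h. A rise exceeding twofold indicates tolerance. Without it, this comparison may be uninformative.
2. Inoculate replicate cultures near 10⁵ CFU/ml, with untreated and single-drug controls. Consider 10 µg/ml fluconazole plus 15 µg/ml brefeldin A as a reference for sustained killing.
3. Sample at 0, 24, 48 and 72 h, even after a culture yields blank plates.
4. Wash the cells and spread them on drug-free agar. Include 100 µl undiluted, for a limit of 10 CFU/ml, and retain a broad dilution series at late times.
5. Rank by net kill, log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). This figure governs the selection, and three logs is conventionally fungicidal.
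6. Calculate rebound, log₁₀(CFU at 72 h) − log₁₀(lowest CFU), and compare it with replicate scatter. List 24 h killing separately.
7. Regard undetectable cultures as tied, separating them with larger plated volumes or lower partner doses. Continue longer if the order is still changing.
8. Confirm the leaders in a 72 h dose matrix. Resuspend each well, spot 2 µl on drug-free agar and incubate for 24–48 h. Blank spots support killing but can miss sparse survivors.

Evidence for this regrowth pattern is limited to narrow conditions, so inspect the reference curves in your own strain and medium. Undetectable counts prove neither sterility nor efficacy in animals, where poor bioavailability may defeat a strong combination.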